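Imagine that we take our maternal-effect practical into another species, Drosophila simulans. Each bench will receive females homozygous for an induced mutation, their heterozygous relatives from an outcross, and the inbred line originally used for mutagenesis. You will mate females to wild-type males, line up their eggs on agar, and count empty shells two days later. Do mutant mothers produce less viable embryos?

Every unhatched egg adds to your count, whether the mutation or the stock's background stopped it. In melanogaster, one unmutagenized bw; st stock hatches about half, while partly outcrossed heterozygotes exceed four-fifths. Its eggs seem to fail by the first mitosis, possibly without being fertilized. Watch for something similar in simulans by running both controls. Should they disagree, stage timed embryos, including and then excluding eggs that have not completed cycle 1. That may uncover a later mutant delay, though it hides earlier effects and cannot divide up the hatching loss. So compare your controls before interpreting your mutants.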